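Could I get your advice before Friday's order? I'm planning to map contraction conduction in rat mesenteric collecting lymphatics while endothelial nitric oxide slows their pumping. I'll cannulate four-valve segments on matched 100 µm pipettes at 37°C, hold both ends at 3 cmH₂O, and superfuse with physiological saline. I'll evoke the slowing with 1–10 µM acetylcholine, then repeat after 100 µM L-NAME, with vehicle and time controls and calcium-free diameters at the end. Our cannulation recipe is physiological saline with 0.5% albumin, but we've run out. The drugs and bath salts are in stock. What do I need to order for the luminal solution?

Your recipe points to bovine serum albumin, so the thing to settle is whether a nitric oxide experiment needs something different in the lumen. Albumin can bind small molecules and take up some nitric oxide through its free thiol, which might conceivably blunt the slowing. However, your drugs arrive from the bath, the endothelium lies directly against the muscle, and 0.5% is less protein than these vessels normally carry in lymph. I see no reason to leave it out, particularly as it helps preserve the endothelium you depend on.

You might also wonder about adding L-arginine, since saline supplies no substrate for the synthase. Freshly isolated endothelium retains and recycles enough to support acetylcholine responses over an ordinary experiment, and extra arginine would compete with your L-NAME. It would add a variable without solving a problem.

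Flow could matter more, because shear releases nitric oxide and inhibits pumping by itself. With equal end pressures and matched pipettes, though, you impose no net flow, and the pulses produced by contractions are part of normal behaviour. You need no viscosity additive. The same arrangement means the luminal fluid turns over slowly, so any contaminant in it stays beside the endothelium for hours. Endotoxin from crude albumin could depress pumping or induce additional nitric oxide production. That is a modest risk, which your time controls would reveal and the choice of grade largely avoids.

Finally, mapping conduction might seem to call for a luminal dye, but contraction waves can be followed from wall movement in brightfield video along the segment. Your four-valve length gives you room to do that without a tracer.

Order bovine serum albumin, in a low-endotoxin grade, and make up your usual 0.5% solution in physiological saline. That takes only 0.5 g per 100 mL, so a 10 g bottle will go a long way. I am confident that nothing else needs to go on Friday's order for the lumen.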